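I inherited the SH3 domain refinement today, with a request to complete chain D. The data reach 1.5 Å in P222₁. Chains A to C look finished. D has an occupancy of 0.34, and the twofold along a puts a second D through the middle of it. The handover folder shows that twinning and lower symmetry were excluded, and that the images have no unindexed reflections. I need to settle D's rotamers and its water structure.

My first impulse is to contour down and start fitting, but any bump could belong to either D. I need a map in which D stands alone.

An occupancy near a third suggests three sites holding D, flipped D and nothing. I will try tripling b, checking the packing and operators. A to C get copies shifted by one and two old b lengths, while D goes in once, clear of its mate. Everything gets occupancy 1, and the indices become (h, 3k, l).

Reindexing alone would give me the same averaged map. I must also flag all the unmeasured reflections, retaining the old free-R assignments, so that REFMAC5 fills them from the model.

Each cycle I will edit D and one set of A to C, recopy that set, and refine with NCS restraints. The map will flatter me, so rotamer and geometry checks must decide. Difference peaks will appear in triplicate, and contacts will have to place the waters.

The deposited model goes back into the measured cell, with D and its waters at 0.33, for one last refinement and a look at R-free and residual density.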